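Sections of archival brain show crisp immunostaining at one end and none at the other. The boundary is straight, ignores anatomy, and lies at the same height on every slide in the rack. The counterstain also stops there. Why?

Almost certainly, the liquid in one of the baths was too shallow to cover the sections. A straight boundary at the same height throughout a rack is a fluid level.

Because the counterstain also stops there, suspect a step that both stains depend on. Assuming these are paraffin sections, that is most likely dewaxing, since wax left above the xylene excludes both antibodies and haematoxylin. Low rehydration alcohols are next, followed by retrieval buffer boiling down, although dried tissue usually still takes some counterstain.

Check that the blank end was uppermost, then put a drop of water on it after removing the coverslip with as little solvent as possible, or use an unmounted slide. Beading suggests residual wax, though final clearing may already have removed it.

To rescue the slides, soak off the coverslips, dewax in three five-minute changes of fresh xylene, rehydrate and repeat the staining. Try one first. Tissue protected by wax often stains well, but the two ends will have had different treatment, so use fresh sections for quantification.

Next time, fill every bath at least a centimetre above the tissue with the rack in place.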